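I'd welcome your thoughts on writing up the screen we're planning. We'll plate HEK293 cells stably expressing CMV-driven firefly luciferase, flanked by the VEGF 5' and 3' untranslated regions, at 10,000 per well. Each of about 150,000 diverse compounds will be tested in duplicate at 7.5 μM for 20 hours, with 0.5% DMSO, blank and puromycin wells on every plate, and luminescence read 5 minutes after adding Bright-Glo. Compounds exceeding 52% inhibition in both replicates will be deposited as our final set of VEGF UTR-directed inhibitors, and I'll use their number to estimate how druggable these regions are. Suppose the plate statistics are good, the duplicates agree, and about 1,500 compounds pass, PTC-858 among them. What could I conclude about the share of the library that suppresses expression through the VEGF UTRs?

A luciferase reporter reads out a regulatory sequence reliably when the perturbation touches only that sequence, as in a comparison of UTR mutants. It relies on the promoter, translation machinery, enzyme and cell number staying constant. A diverse chemical library offers no such assurance.

Over 20 hours at 7.5 μM, compounds can kill cells, suppress CMV transcription or inhibit general translation, and others will inhibit firefly luciferase directly. Puromycin itself demonstrates that a compound can pass without any UTR selectivity. These effects are reproducible, so agreeing duplicates and good plate statistics do not remove them. The hit rate is 1%, and such nonspecific activities together can readily affect roughly that share of a library or more, enough to explain the entire list.

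The supportable conclusion is that about 1% of the library lowers this reporter's signal. The share acting through the VEGF UTRs is undetermined and probably far smaller, so the count cannot estimate druggability, and PTC-858 remains only a candidate. The compounds should be deposited as primary hits, then tested against a matched CMV-luciferase reporter with unrelated UTRs, purified luciferase and a viability assay. Selective survivors should be confirmed on endogenous VEGF before being called UTR-directed.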